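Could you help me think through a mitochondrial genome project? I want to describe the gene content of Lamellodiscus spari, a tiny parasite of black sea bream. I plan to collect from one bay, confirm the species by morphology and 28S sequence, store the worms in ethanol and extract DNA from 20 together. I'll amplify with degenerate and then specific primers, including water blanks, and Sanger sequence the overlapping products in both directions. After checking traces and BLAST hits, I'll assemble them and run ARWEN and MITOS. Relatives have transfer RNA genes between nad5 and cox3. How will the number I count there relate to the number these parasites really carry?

Let's follow this stretch from worm to annotation and see where we could lose a gene. We start with 20 animals, so could their mixed sequences give us a composite that hides a transfer RNA? Direct Sanger sequencing reports the predominant base at each position. Worms of one species from one bay should differ mainly by scattered substitutions, which give occasional double peaks without erasing a gene of roughly 60 to 70 bases. To lose one, we would need a common deletion or rearrangement, and that would normally show as extra bands or traces that turn unreadable at one point. Reading both directions makes this hard to overlook. We could miss a rare variant, but that wouldn't change the typical gene count.

Next, could the software miss a gene that we sequenced correctly? Flatworm mitochondrial transfer RNAs sometimes lack an arm, especially the serine ones. However, ARWEN and MITOS use different methods, and both accommodate such structures. We also have a useful check, because we expect 22 transfer RNAs across the genome. If one is missing, we can align the unassigned gaps with relatives and look for its anticodon stem.

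So the number we count between nad5 and cox3 should be the number these parasites really carry there. We should use the flatworm mitochondrial code, reconcile the two annotations and confirm clean coverage across the interval. If our count differs from that of relatives, we should look elsewhere in the genome, since transfer RNA genes move relatively readily.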